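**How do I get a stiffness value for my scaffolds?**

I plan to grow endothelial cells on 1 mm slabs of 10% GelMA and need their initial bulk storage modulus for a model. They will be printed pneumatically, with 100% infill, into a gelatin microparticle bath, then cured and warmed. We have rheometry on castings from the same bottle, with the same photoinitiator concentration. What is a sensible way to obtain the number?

**Best answer**

Most people would worry about lot variation, but your single bottle disposes of that.

What matters is that your available data describe the same substance in a different physical form. Numbers learned on one form carry its structure with them, and make another seem more alike than it is. For example, fine copper powder degrades some pesticides during sample cleanup, so chemists expect heavy losses with granules too. Properly prepared granules largely preserve them in solvent, probably owing to their smaller surface area.

Your castings are the powder in that story. Start from them, subtract a little for dilution and porosity, and your model will get a scaffold that is much too stiff.

Those corrections suggest about threefold softening, whereas bath-printed GelMA can be over sixteen times softer and swell about twice as much. Bath particles probably become embedded and melt out, whatever the infill setting. For a placeholder, divide your cast value by 15–20, though that factor rests on thin evidence. For the real value, take 8 mm punches after bath removal, from about three independent print batches. Test them beside castings between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s, and give the model the printed modulus and its spread.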